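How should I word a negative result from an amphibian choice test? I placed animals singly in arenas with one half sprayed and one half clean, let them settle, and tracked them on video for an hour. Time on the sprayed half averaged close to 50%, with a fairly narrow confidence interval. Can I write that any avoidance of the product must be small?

No, because your interval describes only the hour you filmed. Some animals barely move at first, and avoidance may depend on where they eventually rest. A product can score about 50% early and still be strongly avoided over a day. Extra animals or frames cannot fix that.

For now, write: "No avoidance was detected in one hour, which was too short to establish whether the product is avoided."

Then repeat the test for about 24 hours, with infrared light at night. Scoring one position every 15 minutes gives nearly the same mean as continuous tracking, though borderline effects may lose significance. Ignore a strip along the midline and calculate 100 × treated time / (treated time + clean time) for each animal. Compare these values with 50% by a Wilcoxon signed-rank test, controlling the false discovery rate if you have several products.

The evidence for this duration is limited to one toad species on sand. Check that your animals visited both halves, plot hourly and cumulative occupancy, and record longer if the estimate is still drifting.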